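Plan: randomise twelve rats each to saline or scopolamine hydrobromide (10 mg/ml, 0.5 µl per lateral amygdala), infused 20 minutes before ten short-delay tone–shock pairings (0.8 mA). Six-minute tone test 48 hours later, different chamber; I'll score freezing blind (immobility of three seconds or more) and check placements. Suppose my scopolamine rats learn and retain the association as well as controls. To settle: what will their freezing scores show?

Freezing is my readout of memory, so equal memories should give equal scores provided both groups are equally able to freeze at test. Could scopolamine shift immobility by itself? Muscarinic blockade can alter activity, and that would matter if I were scoring rats with the drug still on board.

The dose is 10 mg/ml × 0.5 µl, or 5 µg per side, given once and locally. Scopolamine is a reversible antagonist whose effects last on the order of hours, and the test comes 48 hours later. By then it will have diffused away and been cleared. A general shift in immobility would require a lasting change from that single small infusion, which I have no good reason to expect. Any acute effect on movement belongs to the training session, which is not the session I am comparing. Cannulation, handling and infusion volume are shared with the saline group. A direct drug effect on test freezing is therefore not a realistic concern.

Ten pairings at 0.8 mA is strong training and should produce robust tone fear. The different chamber should keep contextual freezing low, so most freezing will be driven by the tone. The three-second criterion excludes brief pauses equally in both groups, and blind scoring keeps my expectations out of the numbers.

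I expect little freezing before the tone, a sharp rise at onset, and high levels through the first minutes, probably easing later as the unreinforced tone continues. With twelve rats per group, less any missed placements, the means will differ somewhat by chance, but with no consistent direction.

If they learn and retain the association equally well, the scopolamine rats will show strong freezing to the tone, about the same as the saline controls, with overlapping scores and a similar time course across the six minutes.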